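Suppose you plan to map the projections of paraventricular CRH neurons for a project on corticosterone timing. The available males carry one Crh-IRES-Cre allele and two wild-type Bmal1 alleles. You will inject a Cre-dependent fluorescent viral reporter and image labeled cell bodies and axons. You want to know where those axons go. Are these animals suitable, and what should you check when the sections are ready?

**When the driver causes trouble.** Copy number matters when this line is used to delete floxed Bmal1. In males, one copy leaves BMAL1 in paraventricular CRH neurons, while two remove it and blunt corticosterone rhythms in constant darkness. Results differ between labs, so anyone attempting that deletion should stain their own one- and two-copy mice. If two are needed, homozygous Cre-only controls are needed too, and abnormal controls call for another strategy.

**Whether that applies here.** It doesn't, because your Bmal1 alleles are wild type and nothing in the map depends on losing a protein. Cre only has to switch on a viral reporter, which one copy does in these neurons. You will see that outcome directly in the sections.

**What to check.** Confirm that the injection is centered on the paraventricular nucleus, and note any labeled cell bodies outside it. Inject a Cre-negative animal to assess leaky expression. Then follow the axons from well-placed injections.

**What to do.** Go ahead with the heterozygous males, without breeding homozygotes or staining for BMAL1.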